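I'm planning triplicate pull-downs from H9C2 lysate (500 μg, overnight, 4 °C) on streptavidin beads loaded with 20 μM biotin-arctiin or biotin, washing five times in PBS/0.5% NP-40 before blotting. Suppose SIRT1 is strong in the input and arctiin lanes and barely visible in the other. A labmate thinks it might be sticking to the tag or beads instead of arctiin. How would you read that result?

Streptavidin pull-downs were built around baits such as biotinylated proteins and nucleic acids. They rely on the bait staying soluble, remaining attached and being accessible, and on the control presenting the same support. Arctiin is much smaller, but its glucose makes it reasonably polar, so aggregation is unlikely at this loading, especially with detergent washes. Its size could let streptavidin obscure it, but that would weaken capture, whereas the signal here is strong.

Sticking to the tag or beads would have to supply most of that signal to change the reading. Yet the control contains the same beads, streptavidin and biotin, exposed to the same lysate and washes, and retains barely any SIRT1. That background has therefore been measured and is small. Any spacer in the probe is unmatched by plain biotin, but a short conventional linker is unlikely to explain such strong retention alone.

The result supports arctiin-dependent capture of SIRT1 from H9C2 lysate, and the biotin lane answers the labmate's objection. As with any lysate pull-down, the association could be direct or through a partner protein. Binding to purified SIRT1, competed by free arctiin, would be the next step for claiming direct contact.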